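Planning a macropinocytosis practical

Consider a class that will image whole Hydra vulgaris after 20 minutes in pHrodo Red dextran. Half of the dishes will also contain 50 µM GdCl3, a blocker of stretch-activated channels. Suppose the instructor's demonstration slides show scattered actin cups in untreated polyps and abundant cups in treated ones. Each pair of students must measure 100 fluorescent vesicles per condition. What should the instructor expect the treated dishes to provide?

The demonstration slides show cups, but the students will be measuring dye-labeled vesicles. With this drug and tracer in intact Hydra, the first can increase markedly while the second shows no detectable increase. The instructor should therefore plan for roughly the untreated yield, although treatment may raise or lower it.

The reason for the discrepancy has not been established. Extra cups might stall or abort, or they might produce vesicles too recent or too weakly acidified to be seen. A count of puncta cannot choose between these explanations, so an unchanged count would not prove that uptake is unchanged.

The yield should be measured in a rehearsal. Polyps are incubated for 20 minutes in about 5 µg/ml pHrodo Red dextran (10,000 MW), with or without 50 µM GdCl3. They are washed in Hydra medium, anesthetized in 2% urethane and imaged at once, since urethane is cytotoxic. Dividing 100 by the mean puncta per untreated polyp gives each pair's allocation.

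The instructor should supply that many polyps for both conditions, trimming the treated allocation only if rehearsals consistently show more vesicles.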